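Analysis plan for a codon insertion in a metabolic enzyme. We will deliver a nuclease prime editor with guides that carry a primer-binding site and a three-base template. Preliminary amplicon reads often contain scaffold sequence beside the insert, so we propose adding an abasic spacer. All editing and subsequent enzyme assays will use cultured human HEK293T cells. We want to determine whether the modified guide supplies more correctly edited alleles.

Expecting more exact insertions from a spacer would be unsafe in zebrafish embryos. There it curbs scaffold read-through without a detectable gain in yield, and a short homology arm is the better remedy. Our work takes place entirely in cultured human cells, where the spacer does benefit exact insertion, so we will proceed with it as proposed.

We will transfect modified and unmodified guides in parallel, calculate exact reads over total reads for each independent replicate, and report the difference with a confidence interval. We will adopt the spacer if it improves that fraction.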